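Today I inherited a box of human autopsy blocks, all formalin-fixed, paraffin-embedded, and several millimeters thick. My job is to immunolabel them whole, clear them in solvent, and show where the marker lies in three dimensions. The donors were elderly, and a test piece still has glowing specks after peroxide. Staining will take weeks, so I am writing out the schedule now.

A rushed map would mistake pigment for marker or, if I quenched after staining as on slides, miss real labeling. Copper therefore goes before my antibodies, and its benefit will last those weeks. Once bleached and washed, the blocks get three dark hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, followed by two hourly PBS washes and one overnight. Reports from other labs conflict, so I'll compare pieces with and without copper, plus no-primary controls, at unchanged settings. I want lower background with the specific signal intact.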